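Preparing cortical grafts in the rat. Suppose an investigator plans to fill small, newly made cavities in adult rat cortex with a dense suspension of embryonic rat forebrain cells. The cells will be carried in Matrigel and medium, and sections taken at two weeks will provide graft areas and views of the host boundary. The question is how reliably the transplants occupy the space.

Extra Matrigel does not necessarily improve filling. In comparable mouse grafts, 1 part Matrigel to 4 parts medium yields more even sizes than 1:2 or 1:3, which frequently leave gaps, and larger grafts than 1:3 or 1:5. Results differ among laboratories, and the advantage needs checking in rats. Compare 1:4 with the usual formulation in several animals each, keeping lot, cell density, volume and handling alike, and assess area, gaps and variability blind. Begin with 1:4, and retain it unless the usual formulation fills equally well or better.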